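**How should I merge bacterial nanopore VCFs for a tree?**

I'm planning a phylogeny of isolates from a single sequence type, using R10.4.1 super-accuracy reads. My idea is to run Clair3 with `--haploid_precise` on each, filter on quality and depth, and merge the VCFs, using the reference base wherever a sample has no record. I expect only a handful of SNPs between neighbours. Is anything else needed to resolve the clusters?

**Best answer**

Yes, check those empty positions with PACU or BCFtools before filling them. In *Klebsiella pneumoniae* ST323 with your read type, Clair3 genotypes some perfectly good SNPs as heterozygous, and your flag discards them silently. Adjusting downstream filters won't bring them back. Some lineages are unaffected, so test yours.

Take a few BAMs and call them with the second tool, plus Clair3 with and without the flag. Find the sites that are heterozygous in Clair3 but pass in the other tool, then look at depth, mapping quality and per-strand bases.

If real SNPs are vanishing, I'd start by pooling positions from both tools and all samples, and recounting in every BAM. Using only Clair3's positions would miss anything dropped from all carriers. Keep alleles that dominate both strands at normal depth with unique mapping, and write N where the evidence is unclear.

Stick with mapping at about 100× as your baseline. It doesn't beat assembly in every organism, so compare both with Illumina for yours, and cross-check any borderline cluster against polished assemblies before publishing the tree.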